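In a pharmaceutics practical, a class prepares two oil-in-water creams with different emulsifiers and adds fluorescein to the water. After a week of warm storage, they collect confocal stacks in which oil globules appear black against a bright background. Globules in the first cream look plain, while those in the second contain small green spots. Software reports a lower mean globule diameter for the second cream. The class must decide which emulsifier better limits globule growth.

Question 1. Does the lower reading identify the better emulsifier?

It does not yet do so. The spots are probably labelled water enclosed in oil. Software based on a distance transform measures from each oil voxel to the closest water, including water inside the globule. A single spot near the centre can make the inscribed diameter about half the true one. Since only the second cream has spots, equally large globules could appear different.

Question 2. What should the class change?

They should change what counts as the globule, because a better threshold would still rightly call the spots water. After copying both creams' masks, they should identify connected water regions in 3D, relabel those entirely surrounded by oil, and repeat the sizing. The unedited masks still supply the oil and water fractions.

Question 3. How can they tell whether the new answer is sound?

The correction comes from geometric reasoning and needs checking on these creams. They should measure outer globule widths manually in both, using the plain cream to reveal any offset from the software. Only a difference that remains once the spots are disregarded supports one emulsifier over the other.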